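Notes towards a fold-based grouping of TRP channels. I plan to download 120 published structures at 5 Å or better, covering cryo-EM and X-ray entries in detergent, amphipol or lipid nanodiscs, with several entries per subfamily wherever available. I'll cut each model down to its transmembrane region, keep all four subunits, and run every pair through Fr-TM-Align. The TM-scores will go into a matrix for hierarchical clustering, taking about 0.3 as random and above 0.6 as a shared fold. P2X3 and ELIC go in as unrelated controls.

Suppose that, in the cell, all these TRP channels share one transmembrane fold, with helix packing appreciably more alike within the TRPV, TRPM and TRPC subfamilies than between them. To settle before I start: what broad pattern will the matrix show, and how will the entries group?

The obvious expectation is a matrix of generally high TRP-to-TRP scores, with brighter blocks along the diagonal for TRPV, TRPM and TRPC. As a rough guide, most comparisons between subfamilies should reach 0.6 or more, and those within a subfamily should often exceed 0.8. P2X3 and ELIC should score much lower, around the random level or a little above, since any membrane helices can be partly superimposed.

Could the entries group by preparation instead? Crystal contacts, detergent, amphipol and nanodiscs can all influence a membrane protein. To rearrange the tree, though, they would have to move the backbone about as much as subfamily divergence does, and in a consistent way across different channels. Their usual effects are shifts of an ångström or a few in gates, linkers and peripheral helices, with the helical architecture preserved. TM-score is forgiving of such changes: for a tetrameric transmembrane region of roughly 800 to 1,000 residues, its distance scale is about 10 Å, so a residue displaced by 2 Å still contributes about 96% of its maximum. Even a 5 Å map generally places helices well enough for this purpose. Having several entries per subfamily also means that an occasional distorted model will appear as an outlier without taking its whole group with it.

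Preparation and gating state may therefore shuffle close neighbours within a block, but they are too small an influence to create or erase the main blocks. The expected pattern holds. The TRP channels will form one large group sharing a fold, with TRPV, TRPM and TRPC entries clustering mainly by subfamily regardless of method or membrane substitute, and both controls falling well outside it.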